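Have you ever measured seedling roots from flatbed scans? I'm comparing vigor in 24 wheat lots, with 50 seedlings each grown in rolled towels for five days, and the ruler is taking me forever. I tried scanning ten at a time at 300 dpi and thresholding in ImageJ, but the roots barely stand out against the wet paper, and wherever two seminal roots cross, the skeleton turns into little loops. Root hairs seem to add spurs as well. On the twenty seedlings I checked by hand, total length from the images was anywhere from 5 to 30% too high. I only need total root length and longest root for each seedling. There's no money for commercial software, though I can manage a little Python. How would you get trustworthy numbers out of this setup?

I'd scan against a dark background and use RhizoVision Explorer, which is free. Your overestimate most likely comes from root hairs and paper texture becoming false skeleton branches.

1. Lift the seedlings onto the glass, protected by a clear sheet, and back them with matt black card. Keep them damp so the hairs lie flat.
2. Cut off the grain and shoot, then lay each seedling's roots apart in their own group. Separating crossings with forceps is quicker than fixing them in software.
3. Stay at 300 dpi, in greyscale with fixed exposure, and save as TIFF or PNG.
4. Set the scale, draw one region per seedling, filter out debris and turn on pruning, starting around 5 pixels. This gives total length.
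5. Trace the longest root with ImageJ's segmented line. To automate it, use scikit-image and skan to find the longest path through each separated root, then take the sum and maximum per seedling.
6. Check twenty seedlings of varied sizes against the ruler, aiming for agreement within about 5%, then lock the settings.

For existing scans, or seedlings you must keep intact, SmartRoot's semi-automatic tracing in ImageJ is slower but lets you correct crossings. With 1,200 seedlings, stagger sowing with every lot represented in each batch, since a few hours' extra growth can look like better vigor.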